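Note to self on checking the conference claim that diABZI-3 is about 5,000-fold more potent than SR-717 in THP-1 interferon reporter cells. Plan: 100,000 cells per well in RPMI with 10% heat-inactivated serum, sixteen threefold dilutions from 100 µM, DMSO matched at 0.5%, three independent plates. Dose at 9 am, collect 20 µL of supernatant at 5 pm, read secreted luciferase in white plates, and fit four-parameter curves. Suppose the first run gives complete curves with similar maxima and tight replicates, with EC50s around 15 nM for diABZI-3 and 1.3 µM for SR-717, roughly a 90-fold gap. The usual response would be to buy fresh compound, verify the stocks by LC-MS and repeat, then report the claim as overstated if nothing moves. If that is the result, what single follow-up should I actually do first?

The gap to explain is nearly 60-fold. If SR-717 stayed at 1.3 µM, diABZI-3 would need an EC50 near 0.26 nM. Your series reaches about 7 pM, so range isn't the limitation, and complete curves with similar maxima and tight replicates make a fitting problem unlikely. DMSO is matched. A bad stock could shift a curve cleanly, but about 98% of the diABZI-3 would have to be missing or inactive, which is possible but a poor first bet.

Could your cells or medium differ from the speaker's? STING genotype and serum binding can both affect relative potency, but you are both using THP-1 reporters, and 10% heat-inactivated serum is routine. Nothing stated points to a mismatch there.

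The timing does stand out. Dosing at 9 and sampling at 5 gives eight hours, whereas these secreted luciferase assays are typically read at 18 to 24 hours. If that only reduced the signal, it would cancel out of the ratio. But a cellular EC50 also reflects how quickly a compound reaches and engages its target, and these two are very different molecules. A large, tightly binding agonist such as diABZI-3 could keep loading onto intracellular STING for many hours at subnanomolar concentrations, while a weaker agonist supplied at micromolar levels may settle sooner. Longer exposure could then move one curve much more than the other. Similar maxima don't exclude this, because saturating doses can act quickly for both.

I don't know the speaker's incubation time, and I wouldn't predict that timing accounts for the whole discrepancy. I am fairly confident it is the right thing to test first, because it is your one evident departure from usual practice, and fresh compound read at eight hours would leave it untested.

Repeat the titration with your existing stocks, sample the same wells at 8 and 24 hours, and compare the EC50 ratios. A gap that widens substantially would show that the comparison depends on exposure time, while one that stays near 90-fold would justify spending on new compound and LC-MS.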